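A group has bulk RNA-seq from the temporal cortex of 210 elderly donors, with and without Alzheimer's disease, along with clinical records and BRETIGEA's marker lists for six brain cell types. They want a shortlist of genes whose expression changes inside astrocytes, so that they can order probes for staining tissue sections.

Bulk expression is approximately the sum, over cell types, of abundance times expression per cell. A disease effect inside astrocytes therefore appears as a diagnosis-by-abundance interaction on the linear scale, and the shortlist depends on credible abundances.

Write a standardized marker as x = aF + e, where F is standardized abundance and e is independent noise. Two equally good markers then correlate at a², the share of their variance due to abundance. In aged cortex, the median pairwise correlation is about 0.1 for BRETIGEA's oligodendrocyte progenitor (OPC) markers and 0.4–0.8 for the other types. The software returns all six scores regardless, but the OPC score shifts with the genes chosen.

By default, then, model only neurons, astrocytes, microglia, oligodendrocytes and endothelial cells. Confirm this by computing the median pairwise Pearson correlation among each type's top 100 markers. Also estimate abundance 100 times from 50 random markers of the top 500 (25 of 250 for OPCs), and correlate the runs. Exclude types that fail both checks, then fit the interactions. Most such hits do not replicate, so check another cohort before ordering probes.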